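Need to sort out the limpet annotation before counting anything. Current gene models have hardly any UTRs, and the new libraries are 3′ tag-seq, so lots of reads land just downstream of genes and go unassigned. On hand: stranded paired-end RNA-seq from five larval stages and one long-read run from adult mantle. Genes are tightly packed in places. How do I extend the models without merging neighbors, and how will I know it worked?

I'd extend only the 3′ ends, using the pooled tag-seq reads to locate them and the stranded RNA-seq to confirm which gene each belongs to. Keep coding sequences and gene IDs fixed, and use one annotation for all samples.

- Assemble the larval reads with StringTie in stranded mode, adding the long reads as supporting evidence, since mantle will miss many larval genes. Discard transcripts that bridge two genes' coding regions, but flag them as possible split models.
- Call strand-specific peaks from the pooled tags, requiring perhaps ten reads and support in several libraries. Drop likely internal priming sites, such as those followed by 12 or more genomic As in 20 bases.
- Extend each gene to its furthest peak connected by a transcript or continuous coverage. For unconnected peaks, start with a cap of 1 to 2 kb, adjusted to your well-supported UTR lengths.
- Stop at least 100 bases before the next gene or independent transcript on the same strand. Opposite-strand overlaps are fine with stranded counting.

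GeneExt automates much of the peak-based extension. PASA is better if you also want to repair exon structures, though its merges need reviewing. A fixed extension clipped at neighbors makes a useful quick baseline.

To check the result, count the same alignments before and after. Confirm the strand setting, and write extensions as exon features, or featureCounts will ignore them by default. The assigned fraction should rise and the downstream pileup should largely vanish, with little increase in ambiguous reads and no change in gene number. Try caps of 0.5, 1, 2 and 5 kb, and take the point where gains level off.

For comparable stages, tag counts should also correlate better with RNA-seq TPMs, while close same-strand neighbors shouldn't become more correlated with each other. Finally, inspect the 30 biggest gainers and some crowded loci in IGV. A silent gene that suddenly looks abundant may have captured an unannotated neighbor, so revert it unless coverage connects the two.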